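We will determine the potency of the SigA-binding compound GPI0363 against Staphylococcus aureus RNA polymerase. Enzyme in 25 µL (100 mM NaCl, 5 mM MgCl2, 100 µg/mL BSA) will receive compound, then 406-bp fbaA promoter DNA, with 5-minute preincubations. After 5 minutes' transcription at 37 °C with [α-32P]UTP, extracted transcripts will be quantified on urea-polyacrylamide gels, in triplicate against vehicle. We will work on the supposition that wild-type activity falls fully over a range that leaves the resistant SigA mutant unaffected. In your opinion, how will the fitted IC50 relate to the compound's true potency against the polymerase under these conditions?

The obvious reading is that the fitted IC50 measures inhibition of SigA-dependent transcription by the polymerase. The assay counts the transcript directly, the compound meets the enzyme before the promoter does, and a fully descending curve in triplicate against vehicle should define the midpoint well.

That reading would be undone if GPI0363 intercalated into the 406-bp template. Damage to the DNA's ability to serve as a template would also reduce the band, and the IC50 would then partly or wholly describe DNA binding. For this to matter, however, intercalation would have to suppress transcription at the concentrations that inhibit the wild-type enzyme. The resistant mutant tests exactly that. It transcribes the same DNA in the same buffer with the same compound, and a SigA substitution would not be expected to protect it from a generally obstructed template. Since it remains unaffected while wild-type activity falls completely, any template effect is negligible across the range being fitted. Intercalation at higher concentrations would not move that midpoint.

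The straightforward reading therefore holds. The fitted IC50 should match, within experimental error, the compound's true potency against the wild-type polymerase under these conditions, and it can be reported as SigA-dependent inhibition of fbaA transcription with the stated buffer, order of addition and incubation times.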